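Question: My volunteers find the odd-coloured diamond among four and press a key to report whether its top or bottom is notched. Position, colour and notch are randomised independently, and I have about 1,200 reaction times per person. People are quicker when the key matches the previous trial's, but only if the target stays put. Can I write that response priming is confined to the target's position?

Best answer: A response can give no benefit elsewhere on the next trial, yet help at other positions two or more trials later. Evidence for this is limited, so check your data. Regress reaction time on response match, position relation and their interaction for lags one to eight together, controlling for colour repeats. Estimate the different-position benefit at lag one and across older lags chosen beforehand. Write "confined" only if both intervals exclude a meaningful benefit. Also compare AIC for models where priming transfers everywhere, nowhere, or less with increasing distance.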